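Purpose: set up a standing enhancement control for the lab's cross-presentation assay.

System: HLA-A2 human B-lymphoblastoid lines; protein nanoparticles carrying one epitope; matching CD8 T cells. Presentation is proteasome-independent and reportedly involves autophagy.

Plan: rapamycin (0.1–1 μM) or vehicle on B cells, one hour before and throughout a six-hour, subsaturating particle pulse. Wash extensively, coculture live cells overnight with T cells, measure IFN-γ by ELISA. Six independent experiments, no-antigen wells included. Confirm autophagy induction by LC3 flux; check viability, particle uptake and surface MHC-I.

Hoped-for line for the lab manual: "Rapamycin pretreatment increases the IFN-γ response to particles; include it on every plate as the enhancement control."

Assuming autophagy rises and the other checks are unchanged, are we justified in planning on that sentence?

Your checks deal with several alternative explanations. Unchanged viability, uptake and surface MHC-I would argue against differences in cell survival, antigen supply or overall display. The subsaturating pulse leaves room for an increase, and no-antigen wells reveal IFN-γ produced without particles. LC3 flux would confirm that autophagy rises, although more autophagy could destroy your epitope as well as generate it.

The ELISA, though, also depends on how well the T cells respond, and rapamycin is an immunosuppressant that acts on them at around nanomolar concentrations. Your design relies on washing to keep it away from them. Washing clears the medium, but rapamycin is lipophilic and binds abundant intracellular FKBP12. After seven hours at 0.1–1 μM, your live B cells could carry a reservoir into the overnight coculture.

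Would that be enough to matter? As an illustration, 100,000 B cells occupy about 0.1 μL. If they retain 2 μM drug internally, that is equivalent to 1 nM in a 200 μL well. Only some would escape, but the T cells are in direct contact and have their own FKBP12 to capture it. Dilution therefore gives you no comfortable margin.

How much this would reduce IFN-γ from your particular T cells is unknown, since effector cytokine release can be less sensitive than proliferation. Still, presentation could improve while the measured response stays flat or falls. Every B-cell check could pass, and the no-antigen wells would have almost no response to suppress. Six experiments would simply reproduce the same bias. Continued mTOR inhibition could also change the B cells' cytokine output or costimulation, affecting IFN-γ independently of antigen processing.

A standing control has to raise the final readout reliably, so you aren't yet justified in planning on that sentence. Run the particle comparison as a qualification experiment with one addition: give identically treated and washed rapamycin and vehicle B cells a subsaturating pulse of the minimal peptide, then coculture as usual. This bypasses processing, so a lower response would expose suppression from carryover or altered B-cell stimulation. Keep rapamycin out of the manual unless it reproducibly increases the particle response while leaving the peptide response essentially unchanged.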